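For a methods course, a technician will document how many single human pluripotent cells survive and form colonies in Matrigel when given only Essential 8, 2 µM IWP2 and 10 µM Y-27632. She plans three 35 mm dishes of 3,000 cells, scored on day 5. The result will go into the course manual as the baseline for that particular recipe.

**1. Most people would simply seed the cells in the listed medium and count what grows. Is that right here?**

Yes. It would be a poor approach if she wanted plenty of colonies or a fair assessment of the line's cloning ability, because single cells scattered through Matrigel in this medium die in spite of Y-27632. For such work, the default is to include 1% human serum albumin, which gives about the survival that CloneR does. Laboratories differ in their results, so one checks that benefit by counting day-5 colonies with and without it.

Her assignment, however, is to describe the albumin-free recipe itself. Cells that die in it are part of the result, and adding albumin or CloneR would put a number for another recipe in the manual.

**2. How should she carry out the measurement?**

She adds 10 µL of 10 mM Y-27632 and 10 µL of 2 mM IWP2 to every 10 mL of complete Essential 8. She dissociates the culture to single cells, counts them, and resuspends them in this medium at 30,000 per mL. For each dish, she mixes 100 µL of suspension with 100 µL of cold Matrigel and plates the mixture. After it has set for 30–60 minutes at 37°C, she adds 3 mL of the same medium. Both supplements remain present until day 5, when she counts the colonies throughout each gel. Each dish's percentage cloning efficiency is 100 × colonies / 3,000.

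**3. What should she conclude if hardly any colonies appear?**

She should conclude that few cells of this line survive and form colonies under these conditions. That would not show the line to be unhealthy, and it would be no reason to discard a properly seeded dish. She should enter all three values and their mean as the baseline, together with the recipe, density and Matrigel lot.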